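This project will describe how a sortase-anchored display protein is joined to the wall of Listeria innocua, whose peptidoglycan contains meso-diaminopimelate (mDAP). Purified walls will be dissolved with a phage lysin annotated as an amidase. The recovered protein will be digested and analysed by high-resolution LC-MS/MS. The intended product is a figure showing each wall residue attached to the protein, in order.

We will take residue order from fragments, because annotation can mislead. The catalytic domain of another presumed amidase, CD27L, releases a protein from intact C. difficile with stems lacking L-Ala. A tetrapeptide shortened in that way weighs exactly the same as an untrimmed tripeptide.

Our search will end the peptide at the sorting-motif threonine and add monomers and dimers with and without L-Ala, retaining sugar-bearing forms and known wall modifications. Any +372.164 Da form will be fragmented, and ions explicable by the protein's own residues will be set aside.

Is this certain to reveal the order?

No. Fragments may conflict, and the untrimmed pattern is a prediction. Trimming itself is established for just one overexpressed, tagged protein in one C. difficile strain, so our spectra must show whether it occurs here.

We will draw Glu first if the stem loses 129.043 Da while keeping Ala (y ions at +243.122 Da) and also loses 89.05 Da. We will draw L-Ala first only if it loses 71.037 or 200.080 Da instead. Otherwise, the figure will give composition alone.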